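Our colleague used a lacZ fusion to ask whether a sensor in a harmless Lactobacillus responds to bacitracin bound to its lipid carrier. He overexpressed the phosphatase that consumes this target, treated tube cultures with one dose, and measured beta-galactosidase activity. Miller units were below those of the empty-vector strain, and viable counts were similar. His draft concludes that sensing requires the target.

The conclusion is premature. An overabundant enzyme can depress a reporter about twofold through general effects that viable counts never reveal.

He should try knocking out the main phosphatase, as target buildup may be easier to interpret. He should then assay a full range of noninhibitory doses, express each strain's activity as a percentage of its own span, and fit the half-maximal concentration. His claim gains support if that concentration decreases for bacitracin and is unchanged for an inducer with another target. Findings differ among labs, so he should also test a complemented knockout.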